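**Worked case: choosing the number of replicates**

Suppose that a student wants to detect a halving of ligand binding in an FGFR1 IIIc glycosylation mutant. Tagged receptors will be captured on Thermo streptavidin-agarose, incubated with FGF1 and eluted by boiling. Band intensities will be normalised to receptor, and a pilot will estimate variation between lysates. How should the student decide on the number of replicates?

Any such calculation assumes that the bands represent specific binding, yet they come from a solid with binding capacity of its own. Materials chosen merely for handling can retain particular proteins, and repetition does not average that away. In salmon mucus sampling, wipes lose one immune protein and gauze loses another, probably by adsorption, however consistently each is used.

In a pull-down the retained protein is what gets measured, so the error runs upward. If resin contributes as much ligand as wild-type receptor does, a true halving appears as a fall of only a quarter. An experiment sized for the larger effect could miss it.

The ligand must therefore be settled before the sample size. FGF1 can bind strongly to streptavidin-agarose itself, so the pilot should use FGF2, notwithstanding its more basic character. Incubate with 5 µg for one hour at 4°C, and wash with lysis buffer containing 0.3% Nonidet P-40, then PBS. Once empty beads given FGF2 prove to retain much less than wild-type beads, subtract their signal, divide by captured receptor, and calculate the replicate number from the scatter of those corrected values.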